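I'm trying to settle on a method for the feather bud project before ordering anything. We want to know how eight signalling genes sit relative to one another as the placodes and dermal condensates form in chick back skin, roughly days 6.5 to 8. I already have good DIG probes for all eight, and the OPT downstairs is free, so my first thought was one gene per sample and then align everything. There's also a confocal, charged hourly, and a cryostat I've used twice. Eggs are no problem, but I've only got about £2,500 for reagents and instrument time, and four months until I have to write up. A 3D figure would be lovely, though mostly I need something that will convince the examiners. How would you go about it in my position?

I'd use multiplexed HCR on flat-mounted skin and the confocal. Placodes and condensates are too small for aligned OPT scans to show convincingly whether domains overlap or abut. Dark NBT/BCIP can also hide the placodes you'd align on, so epidermal signal may map into dermis and mimic coexpression. Fluorescent tyramide detection can help, but aligned scans still can't reliably separate touching layers.

Run four three-gene panels, each including SHH as a placode anchor, plus DAPI to show condensates. Collect at days 6.5, 7.25 and 8, with four skins per panel per age. Rows form sequentially, so each skin supplies a developmental series.

Get quotes first, aiming for £1,500 on oligo pools, three amplifiers and buffers, and £1,000 on imaging. Pilot one panel in month one. The stacks will also provide your 3D figure.

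Meanwhile, run your DIG probes as whole mounts to choose combinations and validate patterns. If HCR proves too expensive, cryosection those to distinguish epidermis from dermis, adding double in situs for key pairs.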